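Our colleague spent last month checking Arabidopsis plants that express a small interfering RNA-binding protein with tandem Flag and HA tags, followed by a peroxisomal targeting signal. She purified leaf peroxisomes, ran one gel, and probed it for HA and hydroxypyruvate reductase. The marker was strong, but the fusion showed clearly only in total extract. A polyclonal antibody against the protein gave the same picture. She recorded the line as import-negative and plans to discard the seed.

The seed should be kept, because this gel cannot establish failed import. A resident enzyme persists in the organelle, whereas an HA-tagged fusion may deliver plenty of RNA and leave almost no protein to detect. The polyclonal result argues against simple tag clipping, but it would look the same if the whole protein were degraded or exported after arrival. Neither fate has been demonstrated, and experience with such fusions is slim.

The missing measurement is cargo. She should grow this line beside one lacking only the targeting signal, purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample, and recover RNA and protein. Import is supported if a known bound RNA appears only in the targeted line's peroxisomes across biological replicates. Both total extracts must contain that RNA, and marker recovery must be comparable.

She should also give the fusion its own blot, with more peroxisomal protein than the marker receives, choosing the amount by a loading series and reporting it. If cargo arrives, a faint band is no reason to reject the line.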